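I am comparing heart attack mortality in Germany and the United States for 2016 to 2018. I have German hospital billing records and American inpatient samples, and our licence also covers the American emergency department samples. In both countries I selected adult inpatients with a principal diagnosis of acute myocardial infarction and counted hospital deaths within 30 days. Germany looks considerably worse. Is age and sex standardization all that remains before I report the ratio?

You also need to align the populations. A patient who dies soon after arrival is normally billed as an inpatient in Germany but may be billed as an outpatient in America. Your identical definitions therefore penalize Germany for recording deaths more completely.

1. Confirm the billing rules and tabulate deaths by length of stay, looking for a small American share on day zero.
2. Keep your conventional rate, D/N, inpatient deaths over inpatient cases.
3. Count E, the American emergency deaths without admission that list infarction first. Leave out onward transfers, who should be inpatients elsewhere, and people released alive, whose infarction was probably ruled out.
4. Calculate American mortality as (D + E)/(N + E), using the sampling weights. This step matters most, because these few cases can hold roughly a tenth of the deaths.
5. Standardize both versions by age and sex, keep transfer rules constant, and report both ratios.

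Check that the day-zero shares move closer, and repeat within ST-elevation infarction. Any remaining gap may reflect severity, coding, length of stay or prehospital deaths, so it does not establish worse care.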